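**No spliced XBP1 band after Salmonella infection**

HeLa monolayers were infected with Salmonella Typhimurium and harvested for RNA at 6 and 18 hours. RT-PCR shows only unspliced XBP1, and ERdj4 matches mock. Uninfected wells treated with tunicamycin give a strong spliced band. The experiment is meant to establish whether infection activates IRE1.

**Possible cause:** IRE1 cuts XBP1 RNA, but the ligase RTCB must rejoin it. Infection can deplete RTCB while phosphorylated IRE1 still signals to JNK. ERdj4 depends on splicing, and tunicamycin tested only uninfected cells, so IRE1 status is undetermined.

**Action:**

1. Collect RNA and protein, with phosphatase inhibitors, at 1, 4, 8 and 24 hours. Phosphorylation can be strongest early.
2. Blot phospho-IRE1 (Ser724) and total IRE1. Divide the infected phospho/total ratio by that of time-matched mock, setting your threshold from replicate variation.
3. Measure RTCB, phospho/total JNK and splicing alongside.
4. Use independent IRE1 siRNAs to verify the band and test whether JNK activation requires IRE1.

**Interpretation:** Score a reproducible phosphorylation increase, ideally with IRE1-dependent JNK activation, as active IRE1, and report splicing separately. If phosphorylation and splicing both stay flat with working controls, report no detectable activation.

**Caution:** Findings differ between laboratories, and RTCB loss remains an unproven explanation. Check your cells' splicing capacity by adding tunicamycin to infected wells.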